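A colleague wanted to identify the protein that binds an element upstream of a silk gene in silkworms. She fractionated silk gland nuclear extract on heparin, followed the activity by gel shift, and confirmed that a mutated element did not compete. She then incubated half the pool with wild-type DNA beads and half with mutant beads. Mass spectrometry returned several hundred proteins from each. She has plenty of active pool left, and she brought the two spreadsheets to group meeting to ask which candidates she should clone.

Most people would begin by deleting every protein found on the mutant beads. That is unsafe, because a specific factor also sticks a little to mutant DNA. Keeping everything is no better, because nonspecific binders dominate both lists. Before cloning, she should repeat the purification with two successive bindings.

She should use the pool from the most active larval stage, adjusted to gel-shift salt, and titrate poly(dI-dC) around 15 µg/mL. She needs four portions of beads with matched DNA loading, two of each sequence.

The experimental half goes first onto mutant beads, and an equal control half goes onto wild-type beads. After roughly an hour in the cold, she keeps the liquid from each. The decisive move is to swap the sequences for a second incubation. Liquid from the mutant beads goes onto unused wild-type beads, and liquid from the wild-type beads goes onto unused mutant beads. Both samples arrive stripped of their stickiest proteins, and the control arrives with little factor left to deposit.

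Support for this approach is slim, so she should assay as she goes. The shift should survive the first mutant beads and mostly disappear after the first wild-type beads. Incomplete removal calls for more beads or another first round on both sides. Heavy loss on mutant beads, or activity too fragile for two incubations, rules the approach out.

She should then wash the second beads identically and raise the salt stepwise, to 1 M KCl if necessary. Only the wild-type eluate should shift the probe. Its active fraction goes for analysis with the same fraction from the control.

The new list will still be long, so she should order the enriched proteins by spectral counts and distinct peptides, keeping those without known DNA-binding domains. The top few should be translated in vitro and tried alone and together. A convincing assignment reproduces the native band and its competition pattern, and antibodies to the candidates supershift the gland complex.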